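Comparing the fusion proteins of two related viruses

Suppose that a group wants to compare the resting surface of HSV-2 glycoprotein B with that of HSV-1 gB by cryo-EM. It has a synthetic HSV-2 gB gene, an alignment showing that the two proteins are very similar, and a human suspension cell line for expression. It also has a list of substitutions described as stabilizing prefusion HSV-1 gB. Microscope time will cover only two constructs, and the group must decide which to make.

The first construct should be full-length wild type, and the second should depend on how it behaves. Copying the listed substitutions risks solving the wrong state. In HSV-1 gB, the closed prefusion trimer needs straight central helices, just as the postfusion trimer does. Prolines such as H516P and N511P favor the primed intermediate, in which those helices kink and spread. An opening caused by an equivalent proline could be mistaken for a difference between the viruses.

1. Use the alignment to select the region matching HSV-1 residues 31–904, and precede it with a signal peptide and an affinity tag. Preserve the membrane-proximal region and the counterpart of the tethering helix at residues 90–105. These restrain the fusion loops and neighboring protomers, respectively.

2. Express the protein, solubilize it in DDM/CHS at pH 8, and purify it for grids. HSV-1 gB handled this way is about four-fifths closed, so collapse should not be assumed.

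3. Sort the prefusion-like particles further by three-dimensional classification. A sealed top over a tight, straight helix bundle marks the closed state. A cracked top, bent helix tips and a poorly ordered tether mark the primed state. Record each fraction, remembering that aggregation can hide postfusion trimers.

4. If a more uniform sample is needed, put cysteines at the equivalents of S392 and A527, with no proline. This joins domain II to the central helix in its closed position. Avoid the equivalent of Q532C, which lies in the direction that domain II slides on opening.

5. Superimpose the mutant on wild type, and take native details from wild type, especially around the cross-linked loop.

Transfer to HSV-2 is an inference from limited HSV-1 evidence, which step 3 tests. The tether appears conserved in human alphaherpesviruses. Beta- and gammaherpesviruses appear to lack it, and their gB may still need stabilization.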